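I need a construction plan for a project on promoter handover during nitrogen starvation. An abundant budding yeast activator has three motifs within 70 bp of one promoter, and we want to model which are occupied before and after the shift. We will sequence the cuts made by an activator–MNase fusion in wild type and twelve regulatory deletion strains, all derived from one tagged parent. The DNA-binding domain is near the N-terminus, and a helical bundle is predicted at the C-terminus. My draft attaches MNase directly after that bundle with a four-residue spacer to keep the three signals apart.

Make the parent with the established linker of about 33 residues, and prove that it cuts before making any deletions. Your spacer would keep MNase near the helical bundle, which need not be near DNA. You could end up with thirteen healthy strains that give no signal. Even where a short linker cuts, it may give the same pattern as a long one.

1. Keep the entire linker, including triple FLAG and the cloning residues, since all of it supplies reach. Use mature MNase, residues 83–231.
2. Inspect what separates the DNA-binding domain from each terminus. Here an N-terminal fusion with the long linker is worth building too, because changing ends can change which flanks are cut. Include the four-residue design only as a side-by-side extra.
3. Check each candidate on a gel, with and without calcium. A working fusion of an abundant factor should smear genomic DNA by about 2.5 minutes, when free nuclear MNase barely does. Growth and a western blot cannot replace this test.
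4. Sample from 10 to 60 seconds and choose the best signal over background at known sites, typically 30–40 seconds. Digestion for minutes adds background and weak-motif sites.
5. At each base, multiply fragment-end counts by genome size divided by mapped fragments. Subtract equally normalised free MNase counts from the same growth condition.
6. Average this signal around strong, isolated motifs in one orientation. A single site may give one, two or even three peaks, so your three motifs cannot be read as one peak each.
7. Interpret the promoter with that profile, and verify the assignments by mutating each motif individually. Then derive the deletions from the clearest working parent and compare conditions.

The linker evidence is limited to a few yeast factors, and poor reach is an unproven explanation for failure. Treat 33 residues as a dependable starting point that may not be optimal.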